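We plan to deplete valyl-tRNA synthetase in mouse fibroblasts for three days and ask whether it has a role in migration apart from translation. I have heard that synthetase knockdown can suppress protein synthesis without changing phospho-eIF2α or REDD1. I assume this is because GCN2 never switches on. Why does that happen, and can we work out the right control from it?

Start with what each band represents. Phospho-eIF2α reflects the balance of kinase and phosphatase activity on one initiation factor, and translation can slow without that balance shifting. The steady level of REDD1 equals its synthesis rate divided by its degradation rate constant, so it tracks synthesis only while degradation stays fixed. Neither band measures the global rate.

In U2OS cells, three days of glutaminyl-tRNA synthetase knockdown can lower synthesis by about 70% with neither band giving warning. Your explanation is plausible, but it remains a conjecture. Uncharged tRNA might stay below the level that activates GCN2, and REDD1 degradation would also have to adjust. Reduced uptake of label might even account for some of the apparent drop. Your fibroblasts need not behave the same way, but normal bands would not tell you.

It follows that you need to count newly made protein. At the time you score migration, give each knockdown and a non-targeting control [³⁵S]methionine/cysteine for two hours in medium replete with nutrients and serum. Precipitate with acid to separate protein from free label, and count the precipitate. Some label carries over without translation, so include background wells given 100 µM cycloheximide 30 minutes beforehand. Counts also scale with the amount of material, so divide each by cell number or protein. Then calculate:

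Relative synthesis = (knockdown − background) / (non-targeting − background).

A ratio near one removes the need for an inhibitor comparison. A low ratio establishes a deficit without showing that it alters migration. You can test that link by titrating cycloheximide to a similar deficit over all three days, renewing drug and medium daily, and confirming with lactimidomycin. If you also examine signaling, blot both phosphorylated and total protein, since prolonged inhibition can change the total.

Add labeling wells to the first migration experiment, and run the inhibitor comparison if the ratio falls.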